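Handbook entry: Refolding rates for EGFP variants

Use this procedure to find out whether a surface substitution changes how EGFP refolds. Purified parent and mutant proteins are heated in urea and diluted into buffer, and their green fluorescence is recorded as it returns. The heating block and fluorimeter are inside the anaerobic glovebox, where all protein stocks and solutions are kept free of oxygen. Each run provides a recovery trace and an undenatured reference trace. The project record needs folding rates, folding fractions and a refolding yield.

In aerated buffer, immature molecules in a GFP preparation can refold and then mature, adding a slow phase that is typically 10–20% of recovery. That phase is left out of the folding fractions when its rate matches reoxidation after dithionite treatment. Maturation requires oxygen, so it cannot proceed in this glovebox. The returning signal comes from existing chromophores, and the standard analysis applies.

1. Heat each protein for 10 minutes at 95 °C in 8 M urea with 1 mM DTT. This unfolds the barrel while leaving mature chromophores intact.

2. Dilute it 100-fold into buffer at 25 °C. The drop in urea starts refolding, and a low protein concentration limits aggregation.

3. Read every 25 seconds or faster initially, and continue to a plateau. Early points define the fast phase, while the plateau constrains the slow one.

4. Divide each reading by that of undenatured protein at the same concentration in the same final buffer. This corrects for bleaching and puts recovery on the native scale.

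5. Fit F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)]. The two terms conventionally represent parallel routes with correct and incorrect proline isomers.

6. Inspect the residuals, and add a term only if the data require it, because unnecessary terms make the rates unstable. An extra phase here would prompt a check for trapped intermediates or aggregation.

7. For two phases, report both rates and the fractions A1/(A1 + A2) and A2/(A1 + A2). Give the normalized plateau as the yield, since no newly matured protein inflates it.

8. Repeat with independent dilutions of parent and mutant, so that any difference can be judged against the scatter between runs.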